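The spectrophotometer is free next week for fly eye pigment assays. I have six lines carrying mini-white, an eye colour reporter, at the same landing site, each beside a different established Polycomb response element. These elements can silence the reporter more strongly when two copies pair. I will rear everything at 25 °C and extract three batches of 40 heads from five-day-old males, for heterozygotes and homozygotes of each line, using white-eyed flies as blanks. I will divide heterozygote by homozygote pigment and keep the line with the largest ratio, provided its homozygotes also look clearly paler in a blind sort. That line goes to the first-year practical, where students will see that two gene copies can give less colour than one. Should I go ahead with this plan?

The proposed ratio combines whatever a second reporter copy adds at this site with whatever pairing takes away. Do I need to separate those effects? If the aim were to report each element's silencing strength, I would, using the reporter without an element at the same site. Here the aim is only to show less colour from two copies, so the net result is the right quantity.

Could the extracts favour a line that looks unimpressive under a microscope? A homozygote reading of 0.010 that slips to 0.005 doubles the ratio, so very pale lines could change rank through noise. Picking the best of six also flatters the winning number. Yet students need only an obvious difference in the right direction, and the blind sort checks that independently of absorbance. Fixed age, sex and rearing temperature make the contrast easy to reproduce.

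Go ahead with your plan. I see little risk in giving the first-years a line whose homozygotes both yield less pigment and look clearly paler.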